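A marker is known to be exclusive only among the things that were examined. In Listeria typing, a PCR band pattern stands in for a particular set of surface antigens. Some strains gain or lose the marker genes while keeping their antigens, and so swell the count of the wrong type.

In the newborn gerbil ear, a gene delivered under a "neuronal" promoter can also appear in most inner hair cells, possibly because the local dose is high. Thin sections contain so few hair cells that this is easily missed. In each case, the marker covers more than its name promises.

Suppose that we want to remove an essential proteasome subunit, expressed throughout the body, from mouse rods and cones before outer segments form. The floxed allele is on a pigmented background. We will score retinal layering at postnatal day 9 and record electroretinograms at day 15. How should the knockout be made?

The Cre driver will be our marker, and any additional tissue it reaches corresponds to the overlooked hair cells. Because those tissues need proteasomes too, their failure would inflate the subunit's apparent importance in photoreceptors.

Which driver strays must be learned by observation. The 12-kb Crx-Cre recombines in retinal pigment epithelium (RPE) and parts of the brain. Deleting both cytosolic HSP90s with it gives retinal whorls and stunting, whereas the 219-kb BAC-Crx-Cre blocks outer segment formation but preserves layering and growth. The evidence covers one gene pair, and the RPE's responsibility is unproven.

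Order BAC-Crx-Cre by name and confirm the construct. With a tdTomato reporter, verify that photoreceptors are labelled and RPE is not, inspecting bipolar cells too. Then cross Cre-positive flox/+ mice to flox/flox mates, expecting one quarter knockouts if the loci are unlinked.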